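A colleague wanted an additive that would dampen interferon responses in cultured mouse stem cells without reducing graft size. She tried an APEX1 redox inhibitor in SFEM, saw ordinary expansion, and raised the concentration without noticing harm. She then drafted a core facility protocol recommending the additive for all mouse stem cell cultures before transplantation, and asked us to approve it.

The recommendation depends on the pathway being dispensable, which SFEM alone cannot establish. Albumin-containing media favor differentiation and inflammatory cytokine output, and they can hide reliance on basal interferon signaling even at increased doses. Facility users who grow cells in low-inflammation polyvinyl alcohol (PVA) medium could lose about half their phenotypic stem cells.

Before approval, she should give each donor's cells vehicle or additive in both SFEM and F-12 supplemented with 0.1% PVA, insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO. Reasonable starting doses are 2 µM APX2009 and, for confirmation, 5 µM E3330. She needs absolute stem cell numbers on days 3 and 7, since percentages can disguise a smaller graft. For every donor, she should subtract the log treated-to-vehicle ratio in SFEM from that in PVA. A reliably negative value would rule out a blanket recommendation.

Why the media differ is unsettled, and measuring cytokines and free drug would help distinguish compensation from albumin binding. The protocol must specify its medium, and any assurance about graft function requires transplantation.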